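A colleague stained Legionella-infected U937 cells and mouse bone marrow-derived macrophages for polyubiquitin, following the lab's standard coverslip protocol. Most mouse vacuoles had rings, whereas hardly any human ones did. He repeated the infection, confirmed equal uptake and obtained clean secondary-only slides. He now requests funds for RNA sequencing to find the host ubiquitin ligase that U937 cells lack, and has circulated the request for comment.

Most people would begin by counting rings in intact cells, as he did, and that usually works. Both cell types typically give roughly 55–80% positive wild-type vacuoles. His U937 result therefore amounts to a failed positive control.

The antibody also binds cytosolic polyubiquitin, which can drown out a rim. Secondary-only slides miss this because it depends on the primary antibody, and neither repetition nor equal uptake excludes it. Experience with U937 is mixed across labs, and similar masking in Drosophila Kc167 is unproven, so he should test his own cultures.

I recommend imaging wild type beside dotA in both hosts with matching, unsaturated settings. If they are distinct, intact scoring is sufficient.

If bright cytosol hides wild type, he should gently homogenize both hosts in cold, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors. He should then deposit the postnuclear supernatants on coated coverslips, fix, stain and count at least 100 membrane-marked vacuoles per replicate. Mouse scores should remain similar and dotA negative.

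Should the gap disappear, masking is likely and the sequencing loses its rationale.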